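Why might a careful search of deer hides miss a worm that lives beneath the skin? Skinning sorts the parasites: one species' nodules cling to the hide, while another's mostly remain over the back muscles. Whenever collection depends on attachment, even close relatives can be recovered very unequally.

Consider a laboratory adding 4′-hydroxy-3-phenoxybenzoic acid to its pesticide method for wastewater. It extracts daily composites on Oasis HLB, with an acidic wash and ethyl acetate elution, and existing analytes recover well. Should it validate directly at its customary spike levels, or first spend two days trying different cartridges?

Here too, attachment decides what gets collected, so success with one target says little about another. Elution does the skinning, and anything left on the sorbent goes out like the carcass. The new metabolite could seem absent from water that contains it.

The two days are well spent. From urine, this HLB procedure yields only around a tenth of the compound, whereas Bond Elut Plexa yields virtually all. Polar neutrals can show the opposite preference. The evidence is slim, and wastewater needs its own test. Run the full panel on both sorbents, with blanks and triplicates spiked before and after extraction. Select using the before-to-after area ratios, then set spike levels allowing for both recovery and matrix suppression.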